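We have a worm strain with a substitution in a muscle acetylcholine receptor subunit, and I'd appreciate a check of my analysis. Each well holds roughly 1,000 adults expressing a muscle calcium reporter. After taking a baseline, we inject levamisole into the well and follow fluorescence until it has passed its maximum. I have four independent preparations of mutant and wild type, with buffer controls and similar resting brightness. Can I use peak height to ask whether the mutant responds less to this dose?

Yes, peak height suits this question. I would hesitate if you were stimulating motor neurons to judge release, because vesicle-loading and priming mutants can peak normally and reveal themselves only by tiring during prolonged stimulation. Your levamisole acts directly on muscle receptors, so the stimulus bypasses the vesicle supply.

Correct each trace with its buffer control, calculate peak ΔF/F₀, and average the wells within each preparation. Then report the difference between genotypes, with a confidence interval based on the four preparations. A reliably smaller peak means a weaker calcium response to that dose.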